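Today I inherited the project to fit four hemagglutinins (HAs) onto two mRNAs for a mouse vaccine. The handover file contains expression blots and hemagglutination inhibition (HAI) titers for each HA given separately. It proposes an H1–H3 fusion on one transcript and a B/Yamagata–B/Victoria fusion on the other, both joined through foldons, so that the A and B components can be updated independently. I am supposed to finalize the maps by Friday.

Grouping by type is tidy, but it leaves Victoria behind another HA, where its HAI response could become very weak. Having a fellow B HA in front offers no protection. Swapping the pair would only put Yamagata in the doubtful spot, and our single-antigen titers cannot tell me how either behaves there.

Two chains give me two N-terminal positions, and I should spend both on B. I will draw one as signal peptide, Victoria, H3, and the other as signal peptide, Yamagata, H1. The A HAs can cope with coming second. Anything added later goes on a C-terminal end.

I will use whole ectodomains and keep each foldon between glycine-rich linkers, with a long one following it. Extra foldons or spacing would not make the original pairing dependable.

This preference has a narrow basis, with the penalty known for only one Victoria strain. Once I have confirmed intact secretion, I will test the pair beside the four separate mRNAs and read HAI for all four strains.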